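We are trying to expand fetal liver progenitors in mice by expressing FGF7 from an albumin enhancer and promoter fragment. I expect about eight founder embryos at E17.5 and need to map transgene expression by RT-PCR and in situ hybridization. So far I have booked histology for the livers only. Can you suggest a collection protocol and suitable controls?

Widen the collection to related organs. A progenitor-maintaining cargo can make faint, transient promoter activity last, apparently by preserving the expressing cells. With Pdx1-driven FGF10, for instance, one should expect lung malformation in roughly half of founders, sometimes in one lobe only. For your construct this is just a possibility, so test it.

1. Shortlist foregut organs that respond to FGF7, using FGFR2b expression and knockout phenotypes. Include lung, pancreas and stomach.
2. Look for weak albumin expression in their wild-type buds. Probe the RNA, since the protein circulates. Late absence settles nothing.
3. Inspect and keep these organs from every founder. Most importantly, sample every lung lobe and every subdivision of the other organs separately, since one piece can miss the affected part.
4. Make both assays transgene-specific, and hybridize several levels to find small producing clusters.
5. Use nontransgenic littermates as negatives, because unremarkable transgenic tissue may have been exposed earlier.
6. Count affected founders for each organ. Recurrence implicates the construct. Persistent albumin RNA alongside FGF7 supports progenitor maintenance, although missing repressor elements could contribute.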